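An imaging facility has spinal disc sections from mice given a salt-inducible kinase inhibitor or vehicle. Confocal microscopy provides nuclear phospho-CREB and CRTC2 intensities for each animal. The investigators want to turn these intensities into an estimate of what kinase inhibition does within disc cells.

Nuclei respond to both the drug and circulating parathyroid hormone (PTH), which some inhibitors, including YKL-05-099, can raise. Approximately, then, drug minus vehicle equals D + H, the direct and hormonal contributions. H can rival a PTH injection, and one equation cannot separate two unknowns.

An unrelated inhibitor with comparable target engagement and unchanged PTH, possibly SK-124, supplies D alone. Subtracting estimates H, which receptor blockade should abolish.

PTH does not rise in every laboratory's hands, so establish which equation applies by sampling serum from 30 minutes through 24 hours, including when tissue is collected.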